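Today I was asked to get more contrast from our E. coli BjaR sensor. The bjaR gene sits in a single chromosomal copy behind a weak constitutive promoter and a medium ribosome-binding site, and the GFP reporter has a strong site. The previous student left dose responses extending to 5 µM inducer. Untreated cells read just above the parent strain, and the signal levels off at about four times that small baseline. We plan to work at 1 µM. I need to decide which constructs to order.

Poor contrast with a LuxR-type activator makes me ask how much of it the cells contain. With a strong promoter on a high-copy plasmid, it can be so plentiful that it activates without ligand and depresses induced output. In that setting, cutting translation a hundredfold can improve both ends of the curve.

Here there is one gene copy behind a weak promoter, and hardly any leak. That surplus is absent, and weakening translation would probably cost me the little signal I have. I will take the ordinary route and raise activator expression.

1. I will sequence the existing activator and reporter cassettes and prepare fresh inducer, to exclude a simple fault.
2. I will order one version with a strong ribosome-binding site for bjaR, such as BBa_B0034, and another that also has a medium promoter. The reporter stays the same so that I can attribute any change to BjaR.
3. I will grow both beside the current sensor and the parent strain, with replicate cultures from zero to saturating inducer, and read them at a matched growth stage.
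4. I will subtract autofluorescence from fluorescence per optical density and fit S = b + (a − b)c^h/(EC50^h + c^h). Here c is dose, b is baseline, a is plateau, EC50 is the half-maximal dose and h is the Hill coefficient. I want a to rise with little change in b.
5. I will compare S(1 µM)/b and check that EC50 × 19^(1/h) is no more than 1 µM. Since b is small, I will report absolute signals too, and distrust any ratio whose baseline overlaps the parent strain.

I will keep the design with the best reliable contrast. If extra BjaR leaves the plateau unchanged, I will turn to the reporter's promoter or copy number.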